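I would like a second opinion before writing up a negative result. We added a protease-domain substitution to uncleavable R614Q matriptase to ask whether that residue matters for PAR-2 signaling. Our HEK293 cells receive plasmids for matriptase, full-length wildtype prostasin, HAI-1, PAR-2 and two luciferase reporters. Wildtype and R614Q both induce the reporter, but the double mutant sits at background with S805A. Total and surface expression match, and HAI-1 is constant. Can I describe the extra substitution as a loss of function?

You can, within this assay. I would distrust a silent zymogen-locked construct if you had stimulated it with soluble prostasin, because that format can miss a functional mutant while wildtype responds normally. Your cells already express full-length, active prostasin with its membrane anchor. The response of the R614Q parent also shows directly that your stimulus works for uncleaved matriptase.

I would finish with the standard analysis.

1. Compute firefly/Renilla for each well and divide by the value from cells given the same prostasin plasmid without matriptase.
2. Compare the double mutant with R614Q across independent transfections, since those constructs differ only at the residue of interest. Give the difference with a confidence interval.
3. Present wildtype, S805A and the expression measurements in the same figure, so readers can see the assay's range and that the protein reaches the surface.

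Write that the added substitution reduces prostasin-dependent signaling by R614Q to background in these cells. Leave the mechanism open, as the reporter cannot separate impaired catalysis from local misfolding or a disrupted interaction.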